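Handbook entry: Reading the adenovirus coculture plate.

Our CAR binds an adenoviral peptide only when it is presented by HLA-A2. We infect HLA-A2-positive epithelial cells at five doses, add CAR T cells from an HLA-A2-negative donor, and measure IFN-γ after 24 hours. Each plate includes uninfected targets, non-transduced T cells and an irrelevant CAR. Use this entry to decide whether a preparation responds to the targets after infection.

A hasty report might discount a rising curve as stimulation by free virus, which would be a mistake here. That ambiguity arises when a CAR's antigen lies on the particle surface, as envelope glycoproteins do. Our receptor needs a peptide–HLA complex, and adenovirus has no envelope and displays no HLA. Read the plate in the ordinary way.

1. Confirm that uninfected targets give baseline IFN-γ, because a response there would suggest recognition of HLA-A2 with other peptides, or background signalling.

2. Check the non-transduced and irrelevant-CAR wells at every dose, because donors can carry their own adenovirus-reactive T cells.

3. Plot replicate concentrations against dose, using only readings within the standard curve, because saturated readings hide differences.

4. Report a rise confined to the specific CAR as recognition of antigen presented by the targets. Virion-only wells are unnecessary, since neither the particles nor this donor's T cells can supply the complex.

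5. Add a lysis assay if you intend to claim killing, because secretion does not measure target death.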